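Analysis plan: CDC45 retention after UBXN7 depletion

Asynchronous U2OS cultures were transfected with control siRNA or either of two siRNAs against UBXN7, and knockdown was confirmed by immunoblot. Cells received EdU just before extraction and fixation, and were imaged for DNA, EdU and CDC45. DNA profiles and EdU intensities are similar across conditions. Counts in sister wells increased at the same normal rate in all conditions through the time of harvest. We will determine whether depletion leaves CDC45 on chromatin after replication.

**Rationale.** Phase fractions reflect the relative lengths of the phases, so they stay constant if the whole cycle slows evenly. This matters after several hours with a broadly acting drug, such as a p97 inhibitor, when nearly stationary cells can have a normal profile and hold CDC45 at stalled forks. Such experiments need EdU labelling before treatment and a chase to measure progress.

Our depleted cultures multiplied at the control rate through harvest, which excludes a general slowdown. With cycle length and phase fractions both unchanged, S phase also takes about its usual time. We will therefore use the standard endpoint comparison on the existing images.

**Procedure.**

1. We will segment nuclei on the DNA channel and remove debris, clumps and mitotic figures, using the same rules throughout.
2. We will subtract background and calculate integrated DNA, EdU and CDC45 signals for each nucleus, scaling DNA to the sample's G1 peak.
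3. We will classify EdU-positive nuclei as S phase, EdU-negative 2N nuclei as G1, and EdU-negative 4N nuclei as G2.
4. The primary outcome will be median CDC45 intensity in G2. The G1 signal will indicate baseline staining, and the S-phase signal will confirm that the antibody detects replisomes.
5. We will calculate the difference between each siRNA and its matched control within each independent transfection. We will report the mean difference with a confidence interval, treating transfections as the replicates.

**Interpretation.** Higher G2 CDC45 with both siRNAs will be read as support for defective replisome unloading, since these cells replicate and divide at normal speed. An increase with only one will prompt a review of knockdown depth and possible off-target effects. If neither raises the signal, we will report no detectable retention at the depletion achieved.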